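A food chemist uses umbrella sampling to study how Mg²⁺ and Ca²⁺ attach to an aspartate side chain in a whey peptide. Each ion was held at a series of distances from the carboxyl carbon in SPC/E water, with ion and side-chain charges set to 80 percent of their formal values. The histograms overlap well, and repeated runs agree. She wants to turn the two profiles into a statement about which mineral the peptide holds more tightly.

Each window samples the force field plus a known restraint. Removing the restraints and combining the windows gives the distance distribution p(r). Its integrals over the bound and unbound regions are Pb and Pu. Any error in the force field survives this procedure, however good the overlap.

Scaling both partners by f multiplies their direct Coulomb attraction by f². Ca²⁺ appears to retain more charge than Mg²⁺ when coordinated by oxygen, so f = 0.8 can suit magnesium while underbinding calcium. The calculated selectivity equals the true selectivity plus the difference between the ions' errors, which can favor Mg²⁺ by about 3 kJ/mol. Separating these terms requires a carboxylate of known affinity.

1. Run each ion with acetate, starting from f = 0.80 for Mg²⁺ and f = 0.85 for Ca²⁺. Scale the acetate to match and keep the box neutral.

2. Bias water coordination as well as distance, because dehydration is slow. Set the switching radius to give bulk counts of six for Mg²⁺ and seven for Ca²⁺.

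3. Integrate p(r) with the bound region below 0.4 nm. Vary that boundary, since experiments may count solvent-shared pairs.

4. Correct for the accessible unbound volume Vu and for activities using ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). For charge z at low ionic strength I, log₁₀γ ≈ −0.52z²√I.

5. Adjust each factor separately to reach the experimental targets, roughly −7 to −3.5 kJ/mol for Mg²⁺ and −7 to −2.5 for Ca²⁺. Ion–oxygen distances should stay near 0.21 and 0.23 nm, respectively.

6. Repeat the peptide windows with those factors, adding another conformation if the backbone is restrained. Report the peptide's selectivity beside acetate's.

Only a clear excess over acetate belongs to the peptide. The targets are broad and 0.85 rests on acetate alone, so a difference of 1–2 kJ/mol remains unresolved.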